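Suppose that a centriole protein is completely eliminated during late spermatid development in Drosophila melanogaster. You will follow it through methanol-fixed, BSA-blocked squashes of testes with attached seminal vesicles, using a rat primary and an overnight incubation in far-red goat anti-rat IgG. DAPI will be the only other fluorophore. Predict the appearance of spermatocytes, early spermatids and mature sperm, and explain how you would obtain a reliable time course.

Model answer: Bleed-through is an obvious worry, but DAPI and a far-red dye are spectrally well separated. The weaker assumption is that background stays constant along a developmental series. As cells remodel, their affinity for a staining reagent may change, and that change can be mistaken for the behavior of the target.

Spermatocyte and early spermatid centrioles should show real signal. Mature sperm will probably show a dot as well, because most goat and donkey IgG secondaries label their nuclear base independently of any primary. This is an empirical finding with no known mechanism. The protein would seem to persist, or to vanish and return.

A reliable series avoids whole mammalian IgG wherever possible. I would use an anti-rat secondary made from chicken IgY or an alpaca VHH, both of which appear to spare the site, although few have been tried. I would run it without primary, keeping incubation and exposure identical, and judge it on mature sperm, since blank spermatocytes cannot vouch for them. I would also substitute matched nonimmune rat IgG for the primary, and require a dark nuclear base in both controls.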